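Ten minutes in 50 µM biotin is enough for the enzyme UltraID to tag neighbouring proteins in a cell line. In primary human T cells, that pulse can leave no detectable label, possibly because their own enzymes compete for biotin. Ten times the dose, given for hours, makes labelling visible.

Touch testing has a comparable limit. A rat's paw is probed with filaments exerting up to about 15 g, but the chin of a feeding rat often needs more force to provoke withdrawal. The paw set can make it seem numb. In both cases, a strength borrowed from a responsive subject turns a difference of degree into an apparent absence.

**Worked case**

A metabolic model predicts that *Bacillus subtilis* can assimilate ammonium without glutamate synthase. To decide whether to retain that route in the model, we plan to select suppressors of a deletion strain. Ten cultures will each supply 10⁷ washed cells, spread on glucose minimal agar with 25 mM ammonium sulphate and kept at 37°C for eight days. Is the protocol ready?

This plan also judges an unfamiliar responder at a level established for a familiar one, and anything with a higher threshold will be scored as missing. Ammonium corresponds to the biotin dose or the filament force, and native assimilation to the cell line or paw. The substitute route, through reversed aspartase and aspartate transaminase, is the T cell or chin. Probably because it starts out inefficient, the plates will stay empty, and a correct prediction will be struck from the model.

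The protocol needs a much higher substrate concentration before it can test for a bypass. The amount cannot be deduced from the analogies. For this strain, suppressors arise readily at 134 mM ammonium sulphate, and most abundantly when 74 mM urea is also present. Run that combination beside the original agar and each addition alone. Then repeat the productive selection with the aspartase gene deleted as well: if the colonies depend on that route, they should disappear.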